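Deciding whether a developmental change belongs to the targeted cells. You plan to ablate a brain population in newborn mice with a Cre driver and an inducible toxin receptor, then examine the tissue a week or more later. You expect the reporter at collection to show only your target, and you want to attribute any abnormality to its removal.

A clean reporter at collection can overstate specificity. With thalamic Slc6a4-Cre (208Ito), dosing at birth also roughly halves marker-positive neurons in somatosensory layer 6, whose weak label vanishes within a week. That makes other drivers worth checking.

Image the reporter at both injection and collection ages. After ablation, count every population labeled at either, including faint ones, using equal-width strips for cortex. Report 100 × ablated count / control count, with toxin-treated Cre-negative animals as controls. Withhold the attribution until the unintended populations prove intact or their contribution has been tested separately.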